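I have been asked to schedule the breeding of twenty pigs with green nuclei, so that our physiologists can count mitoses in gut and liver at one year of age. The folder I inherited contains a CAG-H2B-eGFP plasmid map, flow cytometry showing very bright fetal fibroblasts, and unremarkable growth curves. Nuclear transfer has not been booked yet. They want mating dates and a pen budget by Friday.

My whole schedule assumes that founders reach breeding age. With this construct, they could develop tremor, ataxia and axonal degeneration at three to five months, and neither growth curves nor lively newborns would warn me. Too much histone fusion is the likeliest explanation, though that isn't settled.

So I'll budget for new donor cells first, with IRES-H2B-eGFP targeted to the ACTB 3′ untranslated region and no added promoter. I'll lose about half the signal, which leaves plenty. I'll keep the line heterozygous and hold off expansion until gait stays sound well past five months in both generations.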